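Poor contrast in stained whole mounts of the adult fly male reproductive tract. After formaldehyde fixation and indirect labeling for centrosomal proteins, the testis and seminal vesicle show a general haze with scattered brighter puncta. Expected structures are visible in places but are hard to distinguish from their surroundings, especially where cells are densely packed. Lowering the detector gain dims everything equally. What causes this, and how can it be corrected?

The likeliest cause is nonspecific antibody retained in thick tissue, compounded by out-of-focus light. Gain cannot separate either from signal.

1. Compare unstained and secondary-only samples. Haze in both indicates autofluorescence, haze only with secondary implicates that reagent, and two clean controls implicate the primary.
2. For antibody background, dilute two- to fivefold further, block in 5% normal serum, and wash four times for 20 minutes in PBS with 0.3% Triton. Spin antibodies for 10 minutes to remove aggregates that produce puncta.
3. For autofluorescence, limit fixation to 20 minutes in fresh 4% formaldehyde and use a far-red secondary.
4. Nick the sheath to improve penetration, and image confocally at one Airy unit.

If crowded regions remain hazy, switch to methanol-fixed squashes. Goat and donkey IgG often bind the mature sperm's centriolar region, so if secondary-only sperm show a spot at the nuclear base, try a VHH nanobody or chicken IgY secondary.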